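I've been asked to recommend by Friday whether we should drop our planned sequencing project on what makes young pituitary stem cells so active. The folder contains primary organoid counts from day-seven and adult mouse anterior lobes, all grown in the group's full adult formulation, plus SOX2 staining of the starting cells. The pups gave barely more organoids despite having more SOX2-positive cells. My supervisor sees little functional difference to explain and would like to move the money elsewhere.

Cancelling would assume that these counts show what the young cells can do. I can't assume that, because the full adult formulation holds neonatal formation down. I would expect nearly level counts even with a large underlying advantage, and dividing by SOX2 frequency cannot recover organoids that never grew.

So the decision needs another plating. I'll take three or more fresh preparations at each age and put each into both the full formulation and a lean one, at 10,000 cells per dome on matching schedules. The lean version is our serum-free base plus RSPO1, EGF, SB202190 and cholera toxin at unchanged concentrations.

I'll test whether medium affects the ages differently, keeping preparations paired. What would justify sequencing is a jump in pup yield, stable adult yield, and an advantage in lean medium that survives calculating organoids ÷ (cells seeded × SOX2-positive fraction). The structures must also express SOX2 and lack hormones.

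The recipe has had little independent testing, so I won't promise an outcome. Friday's recommendation is to hold the money until we have those counts.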